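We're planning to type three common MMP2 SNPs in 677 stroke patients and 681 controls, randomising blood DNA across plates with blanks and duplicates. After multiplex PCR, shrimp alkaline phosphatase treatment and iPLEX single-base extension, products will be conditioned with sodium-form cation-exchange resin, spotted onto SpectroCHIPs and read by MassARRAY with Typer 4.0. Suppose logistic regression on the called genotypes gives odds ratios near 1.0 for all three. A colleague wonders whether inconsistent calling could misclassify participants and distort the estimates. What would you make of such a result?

Your colleague's concern depends on how large the errors are. MassARRAY normally miscalls roughly 1% of genotypes or fewer, and with randomised plates that would barely move an odds ratio of 1.3. Flattening it would take widespread failure, so I looked for a step that could affect every well.

The sodium-form resin is such a step. Conditioning is meant to replace sodium, potassium and magnesium with ammonium, which leaves the DNA as ammonia during MALDI and gives one clean peak per product. Your resin would load the DNA with sodium instead. As rough estimates, several milligrams of resin hold about 10 micromoles of exchangeable sodium, against tens to hundreds of nanomoles of cations in the reaction and a nanomole or so of primer phosphate. Sodium would become the dominant counterion, at millimolar concentration, and any ammonium additive in the matrix is unlikely to rescue that.

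Each sodium replacing a proton adds 22 Da, so every product would spread into a weaker ladder at +22, +44, +66 Da and beyond. The alleles in iPLEX are only about 16 to 80 Da apart. Adducts can therefore crowd the other allele's position, particularly for a 24 Da separation, and make homozygotes resemble heterozygotes. I would expect many no-calls and low-confidence calls, with genotype-dependent errors among the rest. Randomisation spreads those errors across patients and controls, generally pulling estimates towards 1, and duplicates can agree on the same wrong call.

I wouldn't accept these odds ratios as evidence of no association. As written, the run would most likely fail genotyping quality control before you reached the regression. Use the specified ammonium-form clean-up resin, and pilot it on known genotypes. If samples have already been run, inspect the spectra for 22 Da ladders, check call rates and Hardy–Weinberg fit, and retype them with the correct resin.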